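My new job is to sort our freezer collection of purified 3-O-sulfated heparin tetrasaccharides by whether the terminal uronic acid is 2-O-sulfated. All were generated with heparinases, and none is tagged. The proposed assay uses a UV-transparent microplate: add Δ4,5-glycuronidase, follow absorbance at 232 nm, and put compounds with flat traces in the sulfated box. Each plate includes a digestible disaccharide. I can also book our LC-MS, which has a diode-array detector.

I should sort these with Δ4,5 2-O-sulfatase and check each call against its ultraviolet spectrum. A flat glycuronidase trace is ambiguous, because this class of tetrasaccharide often resists even with a free 2-OH. I might misfile half or more of those compounds, although that estimate rests on little evidence. The disaccharide well only proves that the enzyme is active.

I'll first try a known 2-O-sulfated tetrasaccharide with 20 milliunits of sulfatase alone in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature. Then I'll prepare treated and untreated portions of everything. Desulfation preserves the double bond, so I need the LC-MS for the readout. A positive must lose 79.96 Da and change retention, which excludes sulfate loss in the source. Unchanged compounds probably have a free 2-OH.

The untreated injections will supply spectra. Against references of both types run identically, 2-O-sulfated termini should show their maximum near 232 nm displaced about 2 nm downward.

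Agreement decides the box, and conflicts get a tentative label pending standards or NMR. Falling plate traces can still support a free 2-OH.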